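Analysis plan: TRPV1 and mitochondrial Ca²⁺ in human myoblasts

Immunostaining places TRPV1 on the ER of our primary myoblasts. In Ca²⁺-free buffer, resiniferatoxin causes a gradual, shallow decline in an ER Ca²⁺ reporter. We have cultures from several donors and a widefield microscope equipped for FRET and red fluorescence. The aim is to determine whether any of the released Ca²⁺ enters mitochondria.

The primary readout will be mito-R-GECO1 fluorescence. SERCA recaptures much of a slow leak, so matrix Ca²⁺ may stay too close to rest for ratiometric 4mtD3cpv, even where that sensor reports ATP responses. This preference rests on one cell line and agonist, so we will check both probes in myoblasts.

Resiniferatoxin will be titrated against the ER reporter up to 10 µM, since nanomolar doses may be insufficient. We will image every 5 seconds in Ca²⁺-free buffer with 1 mM EGTA, covering baseline, several minutes of agonist, and a final 1 µM ionomycin addition to verify sensor function and remaining stores.

For each cell we will calculate (F − F₀)/F₀ after background subtraction, with F₀ as the baseline mean. Endpoints are the early change relative to time-matched vehicle and the fraction responding, summarized by donor. Cells will not be preincubated with agonist, because the rise can become a fall by 30 minutes.

Attribution to TRPV1 will require suppression by knockdown. Parallel matrix pH recordings will test for alkalinization, which also brightens R-GECO1.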